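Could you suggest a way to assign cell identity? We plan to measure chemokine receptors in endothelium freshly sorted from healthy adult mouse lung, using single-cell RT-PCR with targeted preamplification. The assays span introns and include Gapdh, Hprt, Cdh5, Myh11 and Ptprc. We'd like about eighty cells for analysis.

The natural choice is to reject any cell showing another lineage's marker. An absolute ban misfires when the desired cells routinely bear a trace of the banned thing, because they then all fail together. That can happen in aorta, where faint Myh11 can run through the whole endothelial population. There, you would compare its level with smooth muscle and confirm identity with additional genes from each lineage.

Your cells come from lung, where strict Myh11 exclusion is known to leave most endothelium in place, so use the ordinary rule. Keep visually confirmed single cells expressing Gapdh, Hprt and Cdh5, and remove those with detectable Myh11 or Ptprc. Expect roughly four-fifths to pass lineage filtering, and collect a little over a hundred good single cells.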